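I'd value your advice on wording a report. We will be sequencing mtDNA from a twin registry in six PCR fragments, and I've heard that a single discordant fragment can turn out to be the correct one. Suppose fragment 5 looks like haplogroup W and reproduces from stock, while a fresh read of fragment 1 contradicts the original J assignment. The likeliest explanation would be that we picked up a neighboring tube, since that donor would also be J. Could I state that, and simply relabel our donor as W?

No to both. One fragment can match the stock while the rest of an assembly comes from other DNA, and your readings would point that way. You can state that the original majority failed retesting. Confusion with another sample in the series is the likely source, but a shared haplogroup proves neither the tube nor the handling step, so describe it only as likely. Reproducing fragment 5 also validates nothing outside it. Withdraw the J call, resequence the whole genome from stock with a blank, and assign the haplogroup from the new sequence.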